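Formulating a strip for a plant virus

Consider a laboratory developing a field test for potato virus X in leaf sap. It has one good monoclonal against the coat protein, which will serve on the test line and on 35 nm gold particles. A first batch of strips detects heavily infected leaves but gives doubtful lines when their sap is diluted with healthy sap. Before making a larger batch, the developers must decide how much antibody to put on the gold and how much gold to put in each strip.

Test line intensity reflects only the antigen that is both labeled and captured. With a single monoclonal, these two events require the same kind of epitope. The conjugate binds throughout migration, while the line has only brief contact. Raising either antibody per particle or particles per strip can therefore leave too few sites for capture. Even a virus with many coat subunits, tested with washed conjugate, may be affected, and weak samples should be most vulnerable. The two quantities must be optimized together.

1. Add graded amounts of antibody to gold at optical density (OD) 1 and challenge with salt. The minimum stabilizing loading is the least that holds A540/A620 near its unaggregated value of about 3.
2. Make blocked, washed conjugates at 0.5, 1, 1.5 and 2 times this loading. Inspect their spectra, since sparse coatings can allow aggregation.
3. Dispense every conjugate at OD 0.5, 1, 2, 4, 6 and 8 in a constant volume, making sure both existing settings are bracketed. Nominal antibody per strip is loading × OD × volume. Thus 10 µg/mL at OD 1, concentrated to OD 2 and applied in 0.005 mL, supplies 0.1 µg.
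4. Run healthy sap and positive sap, including a weak positive, at least in duplicate. Chart signal and background against both factors.
5. Choose the strongest stable condition with clean blanks. Extend the grid if that condition is on its border.
6. If necessary, try more capture antibody or another running buffer. Then compare old and new detection limits by replicated serial dilution.

A line that fades as detector rises suggests epitope masking. One that strengthens when the sample is diluted suggests the classical hook effect or matrix interference.

Masking has been inferred from line intensity in very few systems, and findings differ among laboratories. Some strips work best near OD 0.5, while others improve until background stops them at OD 4–6. Measure the response for each new target.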